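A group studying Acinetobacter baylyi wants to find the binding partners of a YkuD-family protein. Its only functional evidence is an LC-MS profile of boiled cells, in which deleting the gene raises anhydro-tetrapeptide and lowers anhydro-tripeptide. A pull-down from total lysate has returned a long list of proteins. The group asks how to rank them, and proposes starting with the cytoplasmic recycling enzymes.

The ranking depends on where the protein works, so consider how the profile arises.

Let w be the tetrapeptide share of the tetrapeptide and tripeptide fragments leaving the wall. Let c be the fraction of those tetrapeptides subsequently trimmed in the cytoplasm. Ignoring other losses, the observed share is w × (1 − c). Removing a cytoplasmic L,D-carboxypeptidase lowers c. Removing a periplasmic L,D-transpeptidase, which creates tripeptide stems, raises w. Both increase the product, so even a perfectly reproducible measurement cannot separate them.

Each unknown therefore needs its own observation. To probe c, measure UDP-MurNAc-tetrapeptide. Mpl builds it from untrimmed stems, so failed trimming raises it while UDP-MurNAc-pentapeptide falls. To probe w, analyze muramidase-digested sacculi for lost tripeptide stems and 3-3 cross-links. Then force c toward zero by deleting the importer gene ampG in both strains, and sample cells and medium. Any remaining anhydro-tetrapeptide difference suggests a changed w.

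Prioritize cytoplasmic partners only if these observations implicate c. The expected patterns rest on one species, so confirm the location with an intact, functional fluorescent fusion.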